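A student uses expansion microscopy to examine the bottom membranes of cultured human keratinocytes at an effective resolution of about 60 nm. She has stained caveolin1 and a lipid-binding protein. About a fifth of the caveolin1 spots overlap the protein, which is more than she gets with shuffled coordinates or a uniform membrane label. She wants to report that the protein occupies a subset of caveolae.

**What else could produce this overlap?**

Caveolae often adjoin clathrin-coated structures, so at this resolution protein on clathrin rims can look caveolar. Both that protein and a true partner can overlap about 20% of caveolae.

**Why don't her controls exclude this?**

Shuffling destroys the adjacency, and a uniform label does not concentrate at clathrin. A rim protein can beat both.

**What should she do?**

She should label clathrin as a third color in the same sample and score each caveola, separating those near clathrin from those far away. Overlap found only beside clathrin leaves her claim unproven.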